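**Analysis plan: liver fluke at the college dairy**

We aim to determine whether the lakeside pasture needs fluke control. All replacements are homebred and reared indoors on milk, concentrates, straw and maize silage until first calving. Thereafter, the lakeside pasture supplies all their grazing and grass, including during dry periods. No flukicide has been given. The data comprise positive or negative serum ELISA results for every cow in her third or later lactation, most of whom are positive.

Positive results arise when cattle swallow fluke cysts on herbage and produce antibodies, usually within a month. Without treatment, a few surviving flukes can apparently maintain that response for years. Where heifers have grazed other land, even a majority of positive older cows therefore cannot locate transmission. Numerical antibody levels, faecal tests and follow-up of seronegative animals are then required.

This herd's heifers neither graze nor receive fresh grass, so there is no plausible earlier infection to carry forward. Whether a cow's infection is old or recent, it leads back to the same pasture. The conventional analysis is adequate.

1. We will confirm that the assay controls passed and apply the manufacturer's cutoff.
2. We will calculate seroprevalence as positive cows divided by cows tested.
3. We will interpret a prevalence well above the kit's expected false-positive rate as evidence of lakeside transmission, without assigning it to a particular year.
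4. On that basis, we will recommend grazing changes and veterinary treatment for the adults, and track progress through bulk milk antibodies.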